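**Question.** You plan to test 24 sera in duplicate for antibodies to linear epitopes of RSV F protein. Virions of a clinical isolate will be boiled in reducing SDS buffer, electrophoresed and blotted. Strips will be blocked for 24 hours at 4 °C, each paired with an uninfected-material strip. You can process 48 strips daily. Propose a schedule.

**Model answer.** Binding to host proteins is the usual concern, but the paired strips will reveal it.

Long chilling can also alter delicate structures, as when freezing gut contents masks thickening by cereal fibre, probably through clumping. Many RSV isolates are less stable at 4 °C than at 20 °C and can lose prefusion signal while retaining total F, so intact virions are best held briefly at 20 °C.

That requires a native fold to lose. This F is already denatured, and linear epitopes don't depend on folding, so cold blocking is fine. The 96 strips need two batches. Block 48 on each of two consecutive mornings, and probe each batch with twelve sera the following day.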